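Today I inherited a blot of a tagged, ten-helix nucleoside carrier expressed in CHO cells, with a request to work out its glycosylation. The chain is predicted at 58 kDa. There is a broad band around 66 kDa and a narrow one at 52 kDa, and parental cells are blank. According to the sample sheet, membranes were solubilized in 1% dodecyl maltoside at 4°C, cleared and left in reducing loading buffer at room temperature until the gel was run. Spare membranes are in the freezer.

With this many helices, I want to know how the sample was treated before I trust a band slightly above prediction. Extraction straight into SDS with heating, even at 65°C, can create an aggregate that looks like a glycoform. The sheet shows that these membranes were extracted cold in mild detergent and never heated. That cause is absent, and I can proceed with ordinary glycosidase mapping.

My working assignment is that the broad 66 kDa band carries complex glycans and the narrow 52 kDa band is core-glycosylated or bare. Running below 58 kDa does not imply degradation, because hydrophobic chains often migrate fast.

1. I will solubilize the spare membranes just as before, with protease inhibitors.
2. I will denature the extract at 37°C and divide it among Endo H, PNGase F and no-enzyme tubes. Each gets the appropriate supplied buffer, and PNGase F also needs nonionic detergent to protect it from SDS.
3. I will incubate all three together at 37°C, keeping some starting extract on ice. The no-enzyme tube will reveal any change caused by the incubation itself.
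4. I will add reducing loading buffer at room temperature and blot all four side by side. A known high-mannose glycoprotein digested in parallel will show whether the enzymes work.
5. I will read each band against the no-enzyme lane. Resistance to Endo H with sensitivity to PNGase F means Golgi-processed glycans. Sensitivity to both means high-mannose or hybrid glycans. A band that moves with neither probably lacks N-glycans.
6. I will check whether both forms converge after PNGase F, as they should if they differ only in N-glycans. If they stay apart, antibodies against both ends will help me look for cleavage.

Then I can label the figure from the digests and put the preparation conditions in the legend.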